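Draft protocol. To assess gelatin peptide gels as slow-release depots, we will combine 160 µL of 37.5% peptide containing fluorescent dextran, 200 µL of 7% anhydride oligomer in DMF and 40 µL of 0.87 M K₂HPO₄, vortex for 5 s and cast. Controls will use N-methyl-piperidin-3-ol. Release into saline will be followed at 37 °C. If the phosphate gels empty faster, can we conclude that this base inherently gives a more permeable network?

Comments. The draft lets curing begin at the moment a concentrated ingredient is introduced. A material made that way can retain the irregularities of its first few seconds, so its properties reflect handling as well as composition.

Strong phosphate forms a white precipitate with gelatin peptide, probably because it salts it out locally. With oligomer already in the tube, the result is a weak, uneven gel, a problem that the organic-base controls escape. Poorly linked regions might well leak dextran faster, and you would blame the base for a fault of preparation.

The conclusion therefore wouldn't follow. Since the precipitate disappears on thorough mixing, revise the order so that it has gone before cross-linking starts:

1. Add the 40 µL of phosphate to the 160 µL of peptide and dextran, with no oligomer present.
2. Mix thoroughly for at least 30 s, and confirm that the solution clears completely with dextran in it.
3. Add the 200 µL of oligomer last.
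4. Vortex for 5 s and cast promptly.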